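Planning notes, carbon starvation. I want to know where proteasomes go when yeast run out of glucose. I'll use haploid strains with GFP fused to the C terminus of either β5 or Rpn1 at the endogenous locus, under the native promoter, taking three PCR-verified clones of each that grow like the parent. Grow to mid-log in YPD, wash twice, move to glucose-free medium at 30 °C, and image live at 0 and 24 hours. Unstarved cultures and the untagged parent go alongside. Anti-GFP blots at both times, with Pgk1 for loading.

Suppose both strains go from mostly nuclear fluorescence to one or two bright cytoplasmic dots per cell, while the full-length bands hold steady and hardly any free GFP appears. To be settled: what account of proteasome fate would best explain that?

Your images tell you where the tagged subunits are, so I would first ask whether they still represent proteasomes. A bulky GFP could hinder incorporation, leaving you watching orphan subunits aggregate. For that to explain the result, though, much of the fluorescence would have to be unassembled in both strains. β5 and Rpn1 are essential, each fusion is the haploid cell's only copy, expression is native, and the clones grow normally. The starting nuclear enrichment is also what assembled proteasomes show. A small free pool is possible, but it is unlikely to produce the same wholesale redistribution for both a core and a regulatory subunit.

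The other possibility worth weighing is that the dots are proteasomes on their way to autophagic destruction. GFP resists vacuolar proteases, so substantial proteaphagy should give vacuolar fluorescence and a free GFP band at the expense of the full-length fusion. You would be seeing essentially the reverse. Replacement synthesis is unlikely to hide much turnover, because translation falls sharply without glucose and the cleaved GFP would still accumulate. Minor degradation could escape notice, but it would not account for the bulk of the pool.

The best explanation is that proteasomes leave the nucleus and are sequestered in cytoplasmic proteasome storage granules, largely spared from degradation over the 24 hours. Both core and regulatory particles relocate, although these data would not establish whether they remain joined as 26S complexes or share the same dots. If you want to demonstrate the reversibility that storage implies, add glucose back with cycloheximide. The dots should disperse and nuclear fluorescence should return within roughly 15 to 30 minutes, without new protein synthesis.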